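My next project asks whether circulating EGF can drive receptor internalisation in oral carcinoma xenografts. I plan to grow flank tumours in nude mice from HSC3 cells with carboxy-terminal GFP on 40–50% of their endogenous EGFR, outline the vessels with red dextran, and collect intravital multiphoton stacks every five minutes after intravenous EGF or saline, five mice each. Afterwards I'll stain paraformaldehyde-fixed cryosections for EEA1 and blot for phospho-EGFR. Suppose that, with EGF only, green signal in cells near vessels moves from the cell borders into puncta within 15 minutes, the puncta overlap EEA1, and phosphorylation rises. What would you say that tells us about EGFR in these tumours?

I picture a tumour cell beside a vessel. Before injection, it sits through anaesthesia, preparation for imaging and repeated laser scans. Stress can drive EGFR into endosomes without ligand, through p38, so I have to consider that. But cells in saline mice experience the same handling, dextran and light, and their receptors stay at the borders. Any cooling would slow uptake, so it wouldn't create this response either.

Then EGF arrives, leaks from the vessel and binds the nearest receptors. They dimerise, become phosphorylated and reach early endosomes within minutes. Could the GFP misreport that journey? It sits on the cytoplasmic tail, where it initially escapes endosomal acidity, and fifteen minutes is too soon for much degradation. Expression is endogenous, so overexpression isn't forcing the behaviour. The tag might alter rates slightly, but it would hardly produce ligand-dependent border loss, EEA1 overlap and increased phosphorylation together.

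Finally, the cell loses its blood supply at harvest, and trafficking and phosphatases continue until freezing or fixation. A delay could reduce phosphorylation or let receptors move beyond EEA1 compartments. That would mostly weaken the difference I see, and the live images have already recorded the redistribution before excision.

I'd conclude that circulating EGF, at the dose given, reaches tumour cells near vessels, activates their EGFR and drives it into early endosomes within about fifteen minutes. Those cells therefore hold a substantial pool of responsive surface receptors that local ligands have not already saturated or driven inside. I wouldn't extend that to cells far from vessels, which may receive little EGF, or assume that normal circulating concentrations produce the same response, but the experiment would answer my question with a yes.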